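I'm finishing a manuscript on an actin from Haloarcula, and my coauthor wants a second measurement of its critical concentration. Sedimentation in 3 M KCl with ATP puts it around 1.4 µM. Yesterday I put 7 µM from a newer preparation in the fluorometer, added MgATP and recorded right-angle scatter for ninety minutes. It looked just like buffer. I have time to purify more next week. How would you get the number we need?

Hold off on purifying. In molar KCl, an actin can assemble well enough to pellet and still give no measurable scatter, so your flat trace does not show that the batch is dead. Confirm that an aliquot pellets, then try crowding it.

Compare 7 µM protein with and without 17.6% PEG 8000, using 3 mM MgATP and three hours at 37 °C. PEG probably collects small filaments into brighter bundles, although that explanation is untested. Run ADP and protein-free tubes in parallel. Keep track of final KCl and look for crystals, since PEG lowers its solubility. The recipe comes from a single protein, so tune the PEG until only the ATP sample rises clearly.

Next, incubate a series from 0.2 to 7 µM under those conditions, with several points below 1.4 µM. Read at 315 nm, and revisit some tubes to verify a plateau. After subtracting PEG blanks, fit intensity against total protein C as I = b + m·max(0, C − Cc). Publish that Cc beside the PEG-free sedimentation value, calling both apparent because crowding can move the threshold.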